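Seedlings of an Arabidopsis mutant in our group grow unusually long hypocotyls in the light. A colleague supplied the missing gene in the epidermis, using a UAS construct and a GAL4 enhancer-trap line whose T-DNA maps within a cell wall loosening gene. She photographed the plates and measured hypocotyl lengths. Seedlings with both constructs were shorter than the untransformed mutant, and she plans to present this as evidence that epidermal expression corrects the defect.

The shortening could come from the GAL4 line itself. Its insertion may weaken a gene needed for elongation, suppressing the mutant's overgrowth and imitating rescue even if the line normally looks healthy. She should sow mutants with one copy of that insertion alone (D) beside mutants with the same insertion plus the UAS construct (R) and wild types (W). Only the difference in means D − R, reported with its confidence interval, counts as rescue, and the fraction corrected is (D − R)/(D − W). If D is just as short as R, her claim is unsupported.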